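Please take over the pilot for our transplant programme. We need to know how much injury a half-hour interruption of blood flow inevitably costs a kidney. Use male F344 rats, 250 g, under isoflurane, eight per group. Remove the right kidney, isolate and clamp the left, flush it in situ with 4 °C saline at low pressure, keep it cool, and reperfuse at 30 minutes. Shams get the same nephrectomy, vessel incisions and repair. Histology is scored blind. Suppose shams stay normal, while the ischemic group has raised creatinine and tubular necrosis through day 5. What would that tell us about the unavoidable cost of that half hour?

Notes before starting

Before booking rats, I want to know how much damage this interval ought to do. Metabolism falls roughly two- to threefold per ten degrees, so thirty minutes near 4 to 10 °C costs about as much as one to five minutes at body temperature. Rat kidneys generally shrug that off, and survive hours of proper cold storage. Necrosis with raised creatinine through day 5 looks more like a full half hour warm, or worse. The supposed result is far too large for its supposed cause.

Could the nephrectomy or vessel repair explain it? Shams have both and stay normal, so that is unlikely, and blind histology agreeing with creatinine leaves little room for scoring bias. Eight per group is ample for a difference this gross.

Rewarming deserves more thought. A one-gram kidney lying in a warm abdomen can lose its chill within minutes. Still, we are told to keep it cool, and even at 20 °C the exposure equals only about ten warm minutes. Cooling would have to fail almost completely to account for everything.

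That leaves the flush, which the shams never receive. Even a couple of millilitres replaces the kidney's blood many times over with unbuffered saline containing no impermeant or colloid. Cold slows the sodium pump, salt and water enter cells, and swollen tubules and endothelium can obstruct reflow. Low pressure prevents none of that. I can't be sure it would do so much in half an hour, and results on cold saline flushing differ between labs, but it is an avoidable insult bundled with the interruption.

I would therefore read the result as the cost of this saline procedure, and at most an upper bound on the unavoidable cost, which could be near zero. I'm confident of that, less so of the culprit. I'll run the pilot with an added arm flushed with cold HTK preservation solution, logging kidney temperature in both ischemic groups. Any injury that disappears at the same thirty minutes was never inevitable.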